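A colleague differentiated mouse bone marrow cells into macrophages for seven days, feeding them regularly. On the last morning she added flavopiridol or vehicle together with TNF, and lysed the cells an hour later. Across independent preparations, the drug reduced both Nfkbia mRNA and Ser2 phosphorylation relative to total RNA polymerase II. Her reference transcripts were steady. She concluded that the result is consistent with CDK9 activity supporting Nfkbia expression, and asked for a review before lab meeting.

Her reading is sound. The direction of an inhibitor response becomes doubtful when exposure lasts long enough for the system to adjust. Zebrafish larvae dosed daily with flavopiridol can regain Ser2 phosphorylation, build up Cdk9 and overexpress gata4 after first losing it. Human cancer cells given other CDK inhibitors can restore a transcript by the next day without regaining phosphorylation at all. Experiments of that length call for paired transcript and activity readings, both soon after dosing and at the end.

Here the culture lasted a week, but the inhibitor was present for only its final hour. Her RNA captures the initial response, and her blot confirms reduced phosphorylation at that same moment. There was no prolonged treatment to adapt to, so extra harvests are unnecessary for this question.

She should go ahead with the ordinary ΔΔCt comparison, pair drug and vehicle within each preparation, and show the blot beside it. Her phrase "consistent with" is appropriate, given that flavopiridol has other kinase targets. The slide can be presented as drafted.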